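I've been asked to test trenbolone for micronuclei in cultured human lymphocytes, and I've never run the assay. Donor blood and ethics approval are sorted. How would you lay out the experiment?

I'd use the cytokinesis-block method in OECD TG 487. Add 0.5 mL heparinised blood to 4.5 mL RPMI with 10% serum and PHA, and culture for 44 to 48 hours before dosing.

Run three arms in duplicate: 3 hours with S9, 3 hours without, and 24 hours without. Add cytochalasin B at 6 µg/mL after washing out the short treatments, or alongside the long one, and harvest about 24 to 28 hours after dosing begins. Include vehicle controls, with cyclophosphamide (5 to 10 µg/mL), mitomycin C (about 0.3 µg/mL) and colchicine (10 to 20 ng/mL) as the respective positives.

Dissolve trenbolone in DMSO, keeping solvent at or below 1%, and first run a range finder in twofold steps down from the solubility limit. Choose at least three concentrations, reaching about 55% cytostasis by proliferation index (CBPI, from 500 cells per culture) or the first precipitate.

Harvest with brief, cold 75 mM KCl, fix in 3:1 methanol and acetic acid, and stain with acridine orange, or Giemsa for permanent slides. Score 2,000 binucleates per concentration on coded slides. Confirm borderline results in a second donor, and follow positives with centromere FISH to distinguish chromosome loss from breakage.

Practise on controls first, because rough harvesting strips the cytoplasm. Check local rules before ordering, too, as trenbolone is often a controlled substance.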